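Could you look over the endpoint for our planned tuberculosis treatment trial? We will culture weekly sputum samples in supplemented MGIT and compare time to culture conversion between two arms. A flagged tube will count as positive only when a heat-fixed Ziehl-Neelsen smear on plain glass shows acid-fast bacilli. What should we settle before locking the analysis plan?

Settle the fixation. Heat alone misses around a third of positive broths, which could make patients appear to convert early. Adding UV-C nearly abolishes those misses and sets the medium's albumin into a film that withstands staining. If, as is likely, that film is what retains the bacilli, a slide that rinses bare deserves repeating.

Begin with 10 minutes at about 3.5 mW/cm² in a crosslinker, or at least 4 hours under a cabinet's germicidal lamp, checking each lamp against paper-masked duplicates. Require UV-C after heat before enrollment opens.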